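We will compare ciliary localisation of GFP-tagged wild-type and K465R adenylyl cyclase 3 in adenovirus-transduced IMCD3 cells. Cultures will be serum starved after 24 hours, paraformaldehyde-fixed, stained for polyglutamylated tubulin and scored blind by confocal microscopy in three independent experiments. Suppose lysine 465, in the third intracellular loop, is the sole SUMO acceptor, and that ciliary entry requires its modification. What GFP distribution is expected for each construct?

I am really scoring GFP fluorescence that overlaps a polyglutamylated axoneme, so I need to consider what else could remove that signal. Could K465R simply damage the cyclase or trap it in the endoplasmic reticulum? That would empty the cilium whether or not SUMO mattered. But arginine preserves the charge in a cytoplasmic region, so a gross folding defect is unlikely, and reduced catalysis would not by itself be expected to prevent entry. Comparable expression and plasma membrane fluorescence would support normal delivery, while a surface-labelling assay could confirm it.

Could I also mistake a cell without a cilium for exclusion? The independent tubulin stain handles that, since I would score only ciliated, GFP-positive cells. If SUMO attachment were irrelevant, I would expect both constructs to light up those cilia similarly.

Given the stated assumptions, I expect wild-type GFP to be enriched along the cilium, with some signal in the cell body from overexpression. K465R should be absent or strongly depleted from cilia that still stain for polyglutamylated tubulin, remaining in the plasma membrane and intracellular membranes of the cell body.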